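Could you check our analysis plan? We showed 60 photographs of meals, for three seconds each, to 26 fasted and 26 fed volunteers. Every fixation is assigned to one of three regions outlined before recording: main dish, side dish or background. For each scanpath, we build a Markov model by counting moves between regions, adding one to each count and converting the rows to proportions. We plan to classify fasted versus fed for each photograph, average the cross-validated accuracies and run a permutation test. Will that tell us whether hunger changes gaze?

Short scanpaths can support several quite different hidden Markov fits, depending on where the fitting starts. When states are learned from random starting values, the seed can therefore decide significance, and the whole analysis needs repeating across seeds. Your states, however, are regions drawn beforehand, and your probabilities come from counting. The same fixations always give the same model, so there is nothing to refit. Go ahead with your plan.

Cross-validate a linear discriminant classifier for each photograph. With only 52 scanpaths per classifier, start with the first principal component of the transition probabilities. Learn the scaling, component and classifier from the training data alone, scaling both groups together.

Next, shuffle the fasted and fed labels among volunteers 2,000 times, letting each person keep one label across all photographs, and repeat the cross-validation. If b shuffled averages equal or exceed yours, p = (1 + b)/2,001. The shuffled accuracies should average near 50%, and a much higher value calls for a search for leakage. Report the observed accuracy, shuffled accuracy and p-value.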